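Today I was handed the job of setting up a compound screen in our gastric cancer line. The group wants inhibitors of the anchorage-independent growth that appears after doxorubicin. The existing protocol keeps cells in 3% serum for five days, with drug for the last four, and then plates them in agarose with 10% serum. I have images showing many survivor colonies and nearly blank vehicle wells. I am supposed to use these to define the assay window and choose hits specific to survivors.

If I rushed to use those wells as my window, I could label ordinary growth inhibitors as specific to survivors. The parental cells may grow perfectly well in agar until they spend five days in 3% serum. Having 10% in the gel does not guarantee recovery.

I have little evidence about how general that suppression is, so I will check our line before ordering compounds. I will seed vehicle and doxorubicin arms directly into 3% and 10%, harvest them alike into 10%, count three times, and plate equal viable numbers in triplicate. On day 14, I will divide colonies by viable cells plated and subtract vehicle from drug efficiency within each serum level.

If untreated cells behave alike after both precultures, the matched pair can define my window. If survivors lead at both levels, we have a broader gain to target. If they lead only at 3%, I must tell the group that we may be targeting preserved or restored growth. Whenever full-serum parental cells form colonies, I will test hits on them before claiming specificity.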